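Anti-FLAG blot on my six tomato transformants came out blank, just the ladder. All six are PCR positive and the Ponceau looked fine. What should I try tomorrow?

Rerun it with a known FLAG-tagged protein and wild-type extract alongside, since six blanks could simply mean failed detection. Use fresh antibody dilutions, about 1:1,000 for the primary, and check that the secondary matches. Spotting a little secondary on membrane and adding ECL tests both in minutes.

For the samples, grind young leaves frozen, heat straight away in SDS sample buffer and load 30 to 50 µg. Use 50°C rather than boiling for a membrane protein.

If the control is blank but the spot glows, replace the primary. If only the control works, expression is probably low, as PCR only shows that the DNA is there. Confirm the tag is in frame, run RT-qPCR, and enrich from the best lines on FLAG beads. If none has transcript, screen more transformants. If transcript is plentiful and your protein is a transcription factor or similar regulator, leaves may be degrading it, so try the tissue where its native gene is most active.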